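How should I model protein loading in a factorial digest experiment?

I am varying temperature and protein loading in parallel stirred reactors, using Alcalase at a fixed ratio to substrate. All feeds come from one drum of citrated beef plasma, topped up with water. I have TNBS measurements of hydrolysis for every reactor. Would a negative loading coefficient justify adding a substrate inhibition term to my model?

It would not, because your loading factor also changes salts and anticoagulant. Small solutes can mimic substrate inhibition and cut hydrolysis by roughly a third even at the low setting. Regression cannot separate things that always vary together.

Dialyse some feed cold (about 14 kDa) against changes of distilled water until the bath holds near fresh-water conductivity. Measure its protein afresh and dose accordingly. Evidence across plasma sources is thin, so repeat your low and high loadings with both feeds. Compare height and slope, and omit the term if dialysis removes the decline.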